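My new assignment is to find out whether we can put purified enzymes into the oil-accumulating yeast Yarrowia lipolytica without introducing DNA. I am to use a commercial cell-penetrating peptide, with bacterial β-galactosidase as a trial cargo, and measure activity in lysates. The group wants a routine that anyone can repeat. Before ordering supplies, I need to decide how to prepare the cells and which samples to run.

I could start by developing a wall digestion, but that may be wasted effort. The peptide reagent Xfect takes this bulky tetramer into intact Saccharomyces cerevisiae and Candida utilis, with total activity close to that of spheroplasts. I will order that carrier and see whether Yarrowia follows suit.

Simply accepting the standard PBS procedure could also cost me signal. Early-log C. utilis in salt-free MES gives around two and a half times as much total activity, a gain I will have to check in my own species.

1. I will grow cells in YPD and collect them before the OD600 reaches 1.
2. I will split them between PBS and 10 mM MES, pH 6.0, with no salt, at 4 × 10⁷ cells per mL.
3. For each reaction, I will let 4 µg of enzyme stand with Xfect for 30 minutes at room temperature, taking reagent dose and volume from the supplier. Each buffer also gets an enzyme-only control.
4. I will expose the cells for 60 minutes at 28°C and wash them in PBS.
5. Because some enzyme clings to washed cells, I will give half of each sample 1% trypsin in PBS for 5 minutes at 37°C and wash again.
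6. I will lyse and assay equal cell numbers. The untreated half gives total activity, and the trypsinized half gives internal activity.

That internal figure includes endosomes and vacuoles, so any later enzyme will need to show that it works in its intended compartment.

If both buffers deliver too little, I will transfect spheroplasts and intact cells in one osmotically supported buffer and compare them after trypsin, since enzyme caught in the wall might flatter the intact cells' total. Digestion earns a place only through a clear internal gain. My first run will be intact early-log cells, with MES beside PBS.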